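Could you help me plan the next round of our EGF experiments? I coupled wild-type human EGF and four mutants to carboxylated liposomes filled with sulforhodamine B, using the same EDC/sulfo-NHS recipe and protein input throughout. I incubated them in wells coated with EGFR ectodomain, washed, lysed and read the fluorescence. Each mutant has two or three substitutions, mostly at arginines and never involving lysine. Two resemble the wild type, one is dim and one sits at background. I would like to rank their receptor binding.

What stands out is that each mutant went through its own random amine coupling. Identical lysines do not make those reactions equivalent. Other substitutions, perhaps especially at arginine, probably change how much protein couples and which way it faces, so your blank mutant may still bind EGFR. The evidence comes from one protein family and the mechanism is unproven, so check by giving all five proteins one defined attachment site.

1. Put the same Avi-tag on each, including the wild type, at a terminus away from the binding face.
2. Incubate 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate for two hours at 30 °C. Remove free biotin thoroughly.
3. Boil and cool a gel sample, add threefold excess neutravidin, and confirm a nearly complete shift on SDS-PAGE.
4. Couple neutravidin to a single liposome batch, purify it, and preincubate a portion with each protein.
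5. Titrate from around 1–4 nM protein at 1 µM total lipid. Too much can lower the signal, so compare at equal molar loading no higher than the peak.
6. Run each protein on EGFR wells and on wells with blocker alone, because mutations can also change stickiness.

Meanwhile, examine your existing conjugates. Compare their size and zeta potential with uncoupled liposomes, measure bound protein, and test capture by a polyclonal anti-EGF antibody. Weak capture suggests poor loading, which extra input may not fix. Good capture without EGFR binding could mean either a hidden binding face or a real loss. The tagged proteins, or SPR or BLI with uncoupled protein, will settle that.

If retagging is impossible, try two to five equivalents of NHS-biotin. This is still random and gives weak signals, and heavy labeling can abolish binding, so confirm any differences with uncoupled protein.

For now, report only that the conjugate did not bind detectably. Even your final liposome ranking will reflect avidity rather than affinity.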